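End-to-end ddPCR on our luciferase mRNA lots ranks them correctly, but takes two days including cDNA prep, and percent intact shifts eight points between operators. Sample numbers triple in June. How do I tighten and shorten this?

Switch to one-step RT-ddPCR, putting the RNA straight into droplets. It takes about six hours, and because molecules are partitioned before reverse transcription, linkage no longer depends on making full-length cDNA, a likely source of your operator gap.

1. Dilute in low-bind tubes with carrier RNA, following one fixed scheme, to about 2,000 to 4,000 copies per well. Heat at 70°C for two minutes and chill to separate aggregates.
2. On a Bio-Rad system, use the One-Step RT-ddPCR Advanced Kit for Probes with your 5′ and 3′ assays at 900 nM primers and 250 nM probes. Set up cold and standardise mixing.
3. Run 50°C for 60 minutes, 95°C for 10 minutes, 40 cycles of 95°C for 30 seconds and about 60°C for one minute, then 98°C for 10 minutes.
4. Calculate percent intact from linkage, which corrects for chance double positives, using one formula and gating rule.
5. Include a single-use reference aliquot and a blank. Duplicates fit 46 samples per plate.

Before June, have two operators test five ranked lots and a heat-fragmented sample. Either workflow can miss an end and score intact RNA as broken, and performance varies between labs, so check your reference against capillary electrophoresis. Values may rise, so reset your specifications. If a gap persists, swap data files, then dilutions, to separate gating from handling.

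If you must keep two-step, batch the cDNA in plates with one processive enzyme master mix and one gene-specific primer just downstream of the 3′ amplicon. Avoid random hexamers, which copy the ends separately. Capillary electrophoresis can handle overflow screening.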